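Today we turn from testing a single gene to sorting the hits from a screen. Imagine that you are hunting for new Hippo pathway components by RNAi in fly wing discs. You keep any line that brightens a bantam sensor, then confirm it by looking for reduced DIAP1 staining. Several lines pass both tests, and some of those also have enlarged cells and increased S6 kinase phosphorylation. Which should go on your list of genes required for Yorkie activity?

Retest the hits with transcriptional reporters before you list any of them. Use fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 enhancer, and knock down Yorkie itself to see what a real decrease looks like.

Why wasn't the confirmation enough? Large cells and phosphorylated S6 kinase suggest high TOR activity, which can lower both DIAP1 and bantam with Yorkie apparently working as usual. Both are survival factors, so a push toward apoptosis could carry a line through both tests.

Next, put the DIAP1 stain beside the diap1 reporter. If protein disappears while transcription continues, your gene probably acts by another route.

You may want to save time by scoring nuclear Yorkie or S168 phosphorylation. Read those only with transcription. A line that inhibits TOR can give more nuclear, less phosphorylated Yorkie even though target binding and expression are falling. That accumulation is a wing pouch behavior, so don't assume it in hinge, eye or leg. Remember also that ex-lacZ can miss TOR inhibition at 25°C yet respond at 29°C, where GAL4 is stronger.

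When the readouts disagree, ask whether Yorkie is on the DNA. Chromatin immunoprecipitation takes 150–200 discs per genotype, and normal enrichment at diap1 is only two- to threefold, so include IgG, an unrelated locus and Yorkie knockdown. For low-TOR samples, let the discs grow, then induce inhibition throughout them 8–10 hours before dissecting.

Finally, stain your high-TOR hits for active caspase, since death can mask extra growth. Restore DIAP1 or bantam at a level that causes no overgrowth alone, and see whether the discs enlarge.

A gene earns its place when the reporters fall, ideally with reduced occupancy and unrelated genes unaffected. The evidence behind this TOR exception is narrow and the mechanism unresolved, so test each hit before you discard it.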